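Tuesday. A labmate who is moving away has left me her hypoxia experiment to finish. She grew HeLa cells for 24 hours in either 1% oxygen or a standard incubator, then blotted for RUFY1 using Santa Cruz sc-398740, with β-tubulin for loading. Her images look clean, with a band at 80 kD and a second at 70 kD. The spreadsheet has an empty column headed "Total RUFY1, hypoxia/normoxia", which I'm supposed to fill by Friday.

That heading has to become "Long-isoform RUFY1". Her lower band sits where Rabip4 would, but sc-398740 still produces it in HeLa after RUFY1 is silenced. If it's constant and as bright as the upper band in normoxia, summing would turn a real doubling into 1.5-fold.

So I'll outline just the 80 kD band and keep my background box clear of 70 kD too. Each corrected signal gets divided by tubulin, then by that membrane's normoxic average. I haven't seen our lot validated, so I'll order siRNA to check it.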